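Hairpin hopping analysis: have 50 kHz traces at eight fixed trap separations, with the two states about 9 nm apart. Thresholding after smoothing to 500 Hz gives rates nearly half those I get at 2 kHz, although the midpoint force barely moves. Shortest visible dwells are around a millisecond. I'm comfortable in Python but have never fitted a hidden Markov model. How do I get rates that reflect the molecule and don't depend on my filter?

Fit a two-state hidden Markov model to unsmoothed data. Your filter hides short dwells, lowering both rates while barely shifting the midpoint, so even the 2 kHz rates may be low.

- Downsample without smoothing until the noise within a state is roughly uncorrelated, often near 10 kHz, since correlated bead motion can masquerade as hops.
- Fit each separation using hmmlearn's GaussianHMM with two components, starting the means at your histogram peaks.
- Divide the off-diagonal transition probabilities by the sample interval to get rates. If they exceed about 0.05, take the matrix logarithm first.
- Refit at half and twice the sampling rate, looking for a plateau, and check that you recover known rates from simulated traces.

If there is no plateau, use an autoregressive HMM, which accounts for bead relaxation.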